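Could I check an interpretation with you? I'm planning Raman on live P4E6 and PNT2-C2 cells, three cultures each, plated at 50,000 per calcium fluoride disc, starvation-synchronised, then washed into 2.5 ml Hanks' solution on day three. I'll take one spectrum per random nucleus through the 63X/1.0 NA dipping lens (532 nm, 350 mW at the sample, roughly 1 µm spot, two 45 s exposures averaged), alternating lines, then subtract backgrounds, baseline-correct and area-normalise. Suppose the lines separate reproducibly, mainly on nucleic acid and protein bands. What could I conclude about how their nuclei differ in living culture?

If this gave you a reproducible but wrong answer, the cause would be something done to every cell, which alternating lines and subtracting backgrounds could not reveal. The illumination is the obvious candidate. Putting 350 mW into a 1 µm spot gives roughly 45 MW/cm², and 90 seconds delivers about 30 J through each nucleus. Live-cell work at 532 nm generally uses a few milliwatts to a few tens of milliwatts, often for much shorter times.

Water absorbs very little green light and carries heat away well, so I wouldn't assume boiling. Photochemistry is harder to dismiss. Cytochromes, flavins and other absorbers in the beam path can generate reactive species, and the surrounding buffer won't prevent that. To mislead you, injury need only alter chromatin packing, hydration or protein content by as much as the modest difference between the lines. At this dose I would expect serious injury or death during acquisition, with condensation and leakage affecting exactly the nucleic acid and protein bands you hope to interpret.

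Nor would the damage necessarily cancel. A cancer line and a non-malignant line may differ in absorbers and antioxidant capacity, so they could separate reproducibly through their responses to light. Even agreement between your two exposures would be weak reassurance, since the change could occur in the first few seconds.

You could conclude that the lines give different spectra under intense irradiation, but you couldn't assign that to their nuclei in living culture, although some original difference may survive. First check that 350 mW really is the power at the sample. If so, drop to roughly 5 to 10 mW with short frames, or move to 785 nm. Compare first and last frames, and check irradiated cells against unexposed neighbours for dye exclusion and later survival. Separation that persists as the dose falls would support a real difference in relative nuclear composition, under starved conditions in Hanks' solution.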